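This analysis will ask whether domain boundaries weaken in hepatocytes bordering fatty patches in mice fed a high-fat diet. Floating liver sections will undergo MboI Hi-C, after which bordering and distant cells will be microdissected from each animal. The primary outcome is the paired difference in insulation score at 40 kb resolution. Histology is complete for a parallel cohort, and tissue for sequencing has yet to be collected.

Only libraries from sections cut at 8–10 µm will enter the comparison. Thicker sections would be easier to handle, but MboI cuts them poorly, and the resulting shortage of true contacts would make insulation scores unreliable. Normalization cannot recover junctions that never formed. For durability, blocks will be fixed for 4 h at 17°C in 1% paraformaldehyde, allowing the full 1 h treatment with 1.2% SDS at 65°C.

Because support for the cutoff is limited and fatty liver may behave differently, spare tissue will first be processed at 8, 10, 20 and 50 µm. We will proceed only if DNA from the thin sections drops to a smear with MboI and recovers a sharp upper band with ligase. A micrococcal nuclease ladder will count solely as a fixation check, as thick sections also produce one.

Each region will supply about 1,500 diploid equivalents, calculated as DNA mass divided by 6 pg, or around 3,000 nuclear profiles. We will then deduplicate, downsample to equal valid-pair counts, and compare boundary insulation within animals.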